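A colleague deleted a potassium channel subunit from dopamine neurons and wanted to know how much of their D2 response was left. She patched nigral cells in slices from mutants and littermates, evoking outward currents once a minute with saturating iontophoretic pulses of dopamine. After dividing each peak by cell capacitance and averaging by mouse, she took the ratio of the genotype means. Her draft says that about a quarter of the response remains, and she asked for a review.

The dopamine comes from a pipette, so this response does not depend on stimulating any axons. Had she shocked the slice to evoke release, norepinephrine fibers could have added D2 current, making a release defect confined to dopamine neurons look milder. That design would warrant comparing both genotypes under UK14,304.

Her measurement has no such second source, and 100 × mutant mean / littermate mean is the right calculation. She should keep it, add a confidence interval by resampling mice, and present it as remaining postsynaptic responsiveness.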